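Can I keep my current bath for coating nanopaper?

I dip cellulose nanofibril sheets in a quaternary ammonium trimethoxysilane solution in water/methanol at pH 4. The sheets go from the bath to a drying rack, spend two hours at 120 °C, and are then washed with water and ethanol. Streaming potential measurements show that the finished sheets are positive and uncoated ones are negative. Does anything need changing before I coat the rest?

You can keep your bath. An acidic treatment causes trouble when fibrils are washed before curing, because the silane, probably still uncondensed, rinses away. That workflow calls for about a day near pH 8, at the price of some aggregates.

Your sheets reach the oven before their first wash, so heat can fix the silane as conventional silanization intends. Their positive charge after ethanol washing can be read in the ordinary way, as a retained cationic coating. Coat the rest at pH 4, and keep an uncoated sheet as your reference.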